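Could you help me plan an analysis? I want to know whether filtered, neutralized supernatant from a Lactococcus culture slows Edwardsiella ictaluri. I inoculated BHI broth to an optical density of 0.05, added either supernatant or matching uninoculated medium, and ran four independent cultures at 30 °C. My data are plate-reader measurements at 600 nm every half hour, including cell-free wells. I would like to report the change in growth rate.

Your measurements all come from well-populated broth, so no cell has to found a colony alone. That matters because E. ictaluri can give patches instead of separate colonies on ordinary BHI agar, probably through peroxide sensitivity. Catalase at 100 U/mL is a remedy for those counting plates, based on experience with one strain. Nothing in that experience shows a need for it in broth, so analyse your curves as usual.

1. Subtract the matching cell-free blank from each reading.
2. Plot the natural logarithm of corrected optical density against time.
3. Fit the straight, exponential portion, staying above background noise and within the reader's linear range. The slope is the growth rate, and doubling time equals ln(2) divided by that slope.
4. Average any technical replicates, then compare treated and control rates within each of your four cultures.
5. Report the mean paired difference with its confidence interval.

Describe any reduction as slower growth, since turbidity alone cannot establish that cells were killed.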